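Dear colleague,

How could an inhibitor of hydrogen sulfide production make bacteria release more of it? Aminooxyacetate can, probably because it also disables sulfide-consuming relatives of its target while other enzymes keep producing the gas. A drug's net effect includes everything it touches that bears on the measurement.

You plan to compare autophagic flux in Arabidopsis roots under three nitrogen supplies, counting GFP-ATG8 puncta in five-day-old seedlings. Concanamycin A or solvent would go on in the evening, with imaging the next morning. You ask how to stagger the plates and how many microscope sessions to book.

Your timetable rests on assigning a whole night's drug effect to one pathway. Concanamycin also affects acidic compartments outside the vacuole, and the reporter may label more than autophagic structures. Unlike the sulfide consumers, such structures would exaggerate the expected effect if they accumulated. Counts can shift in autophagy-deficient amoebae, though for your roots this is only a suspicion.

Book a pilot first. Include an atg5 null carrying the same reporter, and sample both genotypes, with drug and solvent, from early times through to morning under each nitrogen supply. Verify vacuolar inhibition. Wild-type accumulation sets the minimum exposure, and any emerging response in the null sets the maximum, even with inhibition unfinished. Then stagger additions so that every plate gets one exposure within those bounds.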